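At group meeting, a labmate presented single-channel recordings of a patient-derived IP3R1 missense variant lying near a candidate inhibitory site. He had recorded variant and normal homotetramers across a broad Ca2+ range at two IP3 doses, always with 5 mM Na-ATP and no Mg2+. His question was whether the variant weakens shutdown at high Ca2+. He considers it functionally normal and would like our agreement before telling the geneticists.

These recordings cannot yet support that verdict. All were made with saturating free ATP, which can wholly obscure weakened inhibition, and using two IP3 doses offers no protection.

He should compare the genotypes again in Mg-free 100 µM ATP, just under the half-maximal level, with free Ca2+ rebuffered and measured. The series should reach 30, 100 and 300 µM Ca2+, or beyond until normal channels shut down. Greater variant activity there, with unchanged activation, would signal a defect. Since this behavior is established for one site only, he should present both ATP conditions together.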